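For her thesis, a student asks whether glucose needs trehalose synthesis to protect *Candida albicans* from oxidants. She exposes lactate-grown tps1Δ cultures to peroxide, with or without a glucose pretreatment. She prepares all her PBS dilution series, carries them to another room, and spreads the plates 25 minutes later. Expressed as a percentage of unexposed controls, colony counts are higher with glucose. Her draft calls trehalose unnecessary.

**What else could have killed her cells?**

PBS itself can kill this mutant, apparently by hypoosmotic shock.

**Why don't her controls correct for that?**

Her percentage equals true survival × d(exposed)/d(unexposed), where d is the fraction surviving dilution. Peroxide or glucose may alter that ratio, imitating protection.

**What should she do?**

She should check recovery in PBS and 1 M sorbitol against growth medium for every treatment, then repeat using validated sorbitol, prototrophs and lower peroxide doses. She should expect no protection, although the diluent's separate contribution remains uncertain.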